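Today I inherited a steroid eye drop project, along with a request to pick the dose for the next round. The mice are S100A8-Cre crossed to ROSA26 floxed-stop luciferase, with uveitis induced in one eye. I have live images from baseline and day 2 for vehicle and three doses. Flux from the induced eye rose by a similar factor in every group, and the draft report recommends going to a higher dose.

Light recorded over a reporter mouse's eye includes a large contribution from nearby tissue, and that contribution shifts between sessions. These rises therefore cannot tell me yet whether the steroid failed.

First I will reopen the vehicle images and compute (induced eye flux − opposite eye flux) / crown fur flux for each session. If day 2 is no higher than baseline, the assay had no disease signal for a drug to reduce. That is plausible with S100A8-Cre, which can miss a heavily neutrophilic uveitis in the intact animal.

Next I will induce a few spare mice, verify inflammation by optical coherence tomography, and image them alive and then as globes cleaned of surrounding tissue. A difference that emerges only after dissection would point to masking.

If live contrast is missing, I will recommend repeating the existing doses in LysM-Cre reporters, using the same calculation and counting neutrophils separately, because that line also reports other myeloid cells. Support for the switch is limited, so a small run must first separate induced from sham-injected animals and agree with flow cytometry. Even then, halving the score need not mean halving the cell count. For now, I cannot justify a higher dose.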